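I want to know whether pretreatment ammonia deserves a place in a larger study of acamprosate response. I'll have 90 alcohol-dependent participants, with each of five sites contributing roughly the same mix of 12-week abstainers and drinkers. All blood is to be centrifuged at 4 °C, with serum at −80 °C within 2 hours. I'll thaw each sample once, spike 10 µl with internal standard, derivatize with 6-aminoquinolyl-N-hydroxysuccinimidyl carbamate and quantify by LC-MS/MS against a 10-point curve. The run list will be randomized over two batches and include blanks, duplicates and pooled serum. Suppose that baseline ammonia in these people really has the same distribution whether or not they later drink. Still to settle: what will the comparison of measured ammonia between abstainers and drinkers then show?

The comparison should show no systematic difference. Measured ammonia will overlap broadly between abstainers and drinkers, with a small gap in either direction from sampling and assay noise. A test at the 5% level will still come out significant about one time in twenty.

Could site or batch manufacture an association? Sites may well differ, because ammonia forms in blood during clotting and standing, and one clinic may freeze at 40 minutes while another takes the full two hours. To separate the outcome groups, however, the sites with higher readings would also have to supply a disproportionate share of one group. Each contributes roughly the same mix, so a site offset raises both means about equally. The same handling protocol applies to everyone, before outcomes are known.

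The batches are protected in a similar way. Randomizing the run list spreads both groups across any calibration shift or drift. Even if one batch read 10% high and chance put 55% of abstainers but 45% of drinkers in it, the resulting gap would be only about 1%. Pooled serum will reveal such a shift, blanks will show background ammonia, and duplicates will measure precision. Neither site nor batch changes the expected answer.

I'll compare the groups on log concentration, including site and batch as covariates to absorb their scatter, and report the ratio with its confidence interval. With about 45 people per group, the 95% interval will extend roughly 0.4 standard deviations either side of the estimate, and there will be about 80% power for a difference of 0.6 standard deviations. A null result will therefore argue against a large association while leaving a small one unresolved.

Under this supposition, I expect a ratio near 1, an interval that includes 1, and no grounds from these data to prioritize ammonia in the larger study.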